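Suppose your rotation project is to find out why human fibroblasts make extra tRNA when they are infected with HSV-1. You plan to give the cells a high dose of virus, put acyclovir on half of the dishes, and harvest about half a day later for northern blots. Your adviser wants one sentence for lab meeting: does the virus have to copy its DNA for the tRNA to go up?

Add dishes infected with a mutant lacking ICP4, the viral transcriptional regulator. That virus can't replicate, yet it raises tRNA about as well as wild type. Acyclovir wipes out the rise, so the drug alone would fool you. My bet is that it leaves the cells with too little viral expression. Measure genomes by qPCR and total viral RNA in every condition. If your mutant fails to induce, leave the question open, because its expression is reduced too. If it induces while genomes stay flat, tell your adviser that replication isn't strictly required.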